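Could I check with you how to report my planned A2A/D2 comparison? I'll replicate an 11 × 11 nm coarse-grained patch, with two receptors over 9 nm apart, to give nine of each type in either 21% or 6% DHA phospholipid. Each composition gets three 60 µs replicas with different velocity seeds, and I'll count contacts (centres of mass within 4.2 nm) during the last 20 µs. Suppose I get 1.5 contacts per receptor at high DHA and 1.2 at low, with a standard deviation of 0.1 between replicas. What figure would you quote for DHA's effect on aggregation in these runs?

Let's follow one receptor. It starts on a regular lattice, diffuses, meets a neighbour and, in a coarse-grained membrane, usually stays stuck. So we should ask whether its final contacts simply record where we put it. With eighteen receptors in a 33 × 33 nm membrane, its nearest neighbours, including those across tile edges, are only a few nanometres from contact. At a rough diffusion coefficient of 1 nm²/µs, it wanders about 13 nm in the 40 µs before we start counting, so it has room to meet different partners in different replicas.

The layout may still influence who pairs first, but to fake a DHA effect it would have to favour one composition by 0.3 contacts per receptor, or nearly three extra contacting pairs per box. We build both membranes the same way, so that influence is largely shared, and the different seeds soon produce different encounter histories. Layout is therefore an unlikely explanation for the gap.

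Now let's ask what state our receptor is in when we count. It is probably in a cluster that is still growing slowly and rarely breaks up. That limits our interpretation, because DHA could increase contacts by speeding diffusion and encounters without strengthening binding. It does not undermine a comparison made over the same time window, which is what we want here.

We can quote about 25% more contacts per receptor at 21% DHA than at 6%, since (1.5 − 1.2)/1.2 = 0.25. We would write 1.5 ± 0.1 versus 1.2 ± 0.1 (mean ± SD, three replicas, 40–60 µs, 4.2 nm cutoff). The difference is 0.30 with a standard error of about 0.08, giving a 95% interval of roughly 0.07 to 0.53. We should describe it as greater aggregation over the simulated period, without converting it into an equilibrium affinity.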